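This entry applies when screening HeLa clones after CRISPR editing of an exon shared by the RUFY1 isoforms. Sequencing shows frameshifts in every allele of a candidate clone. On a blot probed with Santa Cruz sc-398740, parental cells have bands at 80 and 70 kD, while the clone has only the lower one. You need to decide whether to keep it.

Keep the clone and score it on the 80 kD band alone. In HeLa, this antibody gives a non-specific 70 kD band that withstands RUFY1 depletion, so counting it makes a successful knockout look partial.

Divide the background-corrected upper signal by the loading control, compare it with the parental value, and record the result as loss of long-isoform RUFY1. The lower band is poorly characterized and could conceal some short isoform. Before declaring a complete knockout, reprobe with an antibody validated for both forms.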